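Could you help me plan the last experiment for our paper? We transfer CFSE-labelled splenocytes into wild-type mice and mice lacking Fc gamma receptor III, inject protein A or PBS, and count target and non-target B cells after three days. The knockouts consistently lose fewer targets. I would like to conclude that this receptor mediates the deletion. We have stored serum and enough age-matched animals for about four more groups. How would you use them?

Your counts reflect two events: protein A forms complexes with the mouse's IgG, and those complexes cause deletion. Growing up without the receptor could change the antibodies available for the first event, potentially explaining your entire difference.

I would use all four groups to test the genotypes with a shared IgG supply.

Assign each genotype to protein A or PBS. Give every mouse 1 mg of polyclonal human IgG intraperitoneally, all from one lot. Don't substitute a monoclonal, since challenge can then be fatal. Transfer pooled donor cells 24 hours later, challenge after another four hours, and harvest at 72 hours, confirming serum IgG.

Express depletion as 1 − (treated target recovery / mean PBS recovery) within genotype, and report the gap with its confidence interval. Compare target to non-target ratios with your earlier PBS animals as a rough check that IgG alone does nothing.

Measure subclasses in your stored serum too, because equal totals can conceal very different activity.

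If the knockouts catch up, write that the receptor is not required under these conditions. If they still lag, your proposed mechanism gains support.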